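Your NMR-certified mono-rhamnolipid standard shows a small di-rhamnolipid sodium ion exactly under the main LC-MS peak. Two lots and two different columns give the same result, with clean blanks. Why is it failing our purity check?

The standard is most likely fine, and your check is counting an ion made in the electrospray source. Real di-rhamnolipid normally elutes before the corresponding mono on reversed phase, so exact coelution on two columns argues strongly against an impurity. Mono-rhamnolipid can itself give a weak ion with the exact di-rhamnolipid formula, probably because rhamnose released in the source attaches to intact molecules. Blanks stay clean because the ion needs mono to form.

The quickest decisive test is to spike in about 1% authentic di-rhamnolipid with the same fatty acid chains. A new, earlier peak shows that the original signal is not that compound. If you have none, inject tenfold and hundredfold dilutions for supporting evidence. An ion formed from two molecules should in principle fade faster than the mono on dilution, while a real impurity keeps a roughly constant ratio within the linear range. Lowering the cone or declustering voltage will not settle it, since that may preserve both real and source-formed ions.

For the purity check, use negative mode at around 1 to 10 µg/mL and integrate di-rhamnolipid only at its own retention time. Charged aerosol detection is a good independent check, since MS area percentages are not mass purity.

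If the spike also coelutes, flatten the gradient until the two separate. Should the unspiked standard then show a distinct di peak, send us the chromatograms and lot numbers, because NMR can miss a trace of such a similar compound.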